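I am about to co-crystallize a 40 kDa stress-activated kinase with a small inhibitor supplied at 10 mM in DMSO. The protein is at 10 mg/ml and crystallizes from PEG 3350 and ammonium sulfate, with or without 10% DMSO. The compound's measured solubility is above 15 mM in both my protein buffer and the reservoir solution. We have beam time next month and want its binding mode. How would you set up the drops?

Use the DMSO stock you have. Such stocks cause trouble when a poorly water-soluble compound depends on the DMSO to stay dissolved, then precipitates on dilution and prevents crystal growth. That is when a different, surfactant-containing solvent is worth trying. Your inhibitor dissolves above 15 mM in both of the solutions that make up the drop, far beyond what you need, and your crystals tolerate the DMSO. Reformulating would only add variables.

Put down 1 µl protein and 1 µl reservoir, followed by 0.2 µl stock. The starting inhibitor concentration is 10 × 0.2/2.2, or about 0.9 mM, roughly eight times the kinase concentration, with 9% DMSO. Even if the drop shrinks by half, the compound will be well below its solubility limit.

Equilibrate over a small range of PEG concentrations around your established condition, and include a few drops with plain DMSO to check the protein batch. After collecting data, look for the inhibitor in an omit map, because crystal growth alone does not demonstrate binding.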